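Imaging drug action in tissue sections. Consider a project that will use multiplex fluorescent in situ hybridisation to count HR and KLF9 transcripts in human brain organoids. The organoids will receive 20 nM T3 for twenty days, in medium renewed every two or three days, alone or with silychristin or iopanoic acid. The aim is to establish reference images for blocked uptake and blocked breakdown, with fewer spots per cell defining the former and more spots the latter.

Counting transcripts under a microscope cannot supply this distinction, because prolonged treatment with either inhibitor raises expression above T3 alone. Silychristin may do so by leaving hormone available late in each feeding interval. The proposed rule would class this MCT8 inhibitor as a blocker of breakdown. Shortening exposure to two or three days is no remedy, as neither compound then shifts the transcripts consistently.

The informative specimen is the spent medium. Culture six to ten organoids in 4 mL, and begin 100 µM silychristin or 30 µM iopanoic acid a day before adding T3. Include T3-only and organoid-free wells, and verify viability. Collect medium 48–72 hours after the final complete renewal and quantify T3, 3,3′-T2 and 3′-T1 by LC-MS/MS.

Uninhibited cultures remove roughly four fifths of the T3, and both compounds reduce that loss, judged within a cell line. Next divide T2 by the sum of T2 and T1. This gives about 0.4 for T3 alone or silychristin, and more than 0.9 for iopanoic acid. The project should define its two reference conditions by these measurements and use the images to locate responding cells.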